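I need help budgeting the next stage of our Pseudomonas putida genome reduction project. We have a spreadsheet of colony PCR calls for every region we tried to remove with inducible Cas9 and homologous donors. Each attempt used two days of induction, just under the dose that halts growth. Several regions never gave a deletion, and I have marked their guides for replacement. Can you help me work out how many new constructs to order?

Your order may shrink, because those guides have only been tried at a dose that permits continuous growth. Cells can survive much stronger Cas9 induction briefly, and weaker guides may need it. Grow the marked strains uninduced, wash them, and induce for one doubling at around five times the halting dose, provided the Cas9-free parent tolerates that. Let them recover on plates lacking inducer, then genotype. Evidence for such rescue is sparse, so run your old condition alongside. Budget replacements for the guides that still give no confirmed deletion.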